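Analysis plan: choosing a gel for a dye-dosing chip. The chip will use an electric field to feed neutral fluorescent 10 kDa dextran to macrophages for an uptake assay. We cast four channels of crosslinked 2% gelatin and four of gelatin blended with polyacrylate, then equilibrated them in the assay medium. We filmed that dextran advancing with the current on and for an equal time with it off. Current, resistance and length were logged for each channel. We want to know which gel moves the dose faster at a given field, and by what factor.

A tracer's apparent mobility belongs to the gel, tracer and medium together. This causes trouble when one molecule stands in for another of a different size. Large dextrans may move about half as fast as small ones in crosslinked gelatin, yet outrun them in a polyacrylate blend, shifting the ratio between gels severalfold.

Here, the filmed dextran is itself the cargo, and it was filmed in the working medium. Nothing is being carried across sizes, so we will make the ordinary comparison.

1. Calculate each channel's field as E = IR/L, from its current, resistance and length.
2. Convert the front speeds to mobility with μ = (v_on − v_off)/E.
3. Average the four channels per gel, and report the blend-to-gelatin ratio with a confidence interval.
4. Choose the faster gel if that interval excludes one, describing the result as transport of 10 kDa dextran.

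No additional tracers are needed. Evidence on size effects is limited and mixed, so anyone adapting the chip to another cargo should check with a tracer of matching size.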